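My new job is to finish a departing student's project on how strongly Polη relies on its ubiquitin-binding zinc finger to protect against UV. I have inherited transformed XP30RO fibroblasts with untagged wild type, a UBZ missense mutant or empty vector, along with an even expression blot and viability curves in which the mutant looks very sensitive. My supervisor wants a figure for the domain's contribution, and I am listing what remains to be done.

First I will remove the UBZ outright, expressing residues 1–511 with a nuclear localization signal attached. That protein can rescue much better than missense mutants, which may build up poorly on chromatin, so my inherited curves could exaggerate the requirement. I will blot chromatin from irradiated and untreated cells. If the missense protein is scarce there and protects less, my estimate will come from the truncation versus a full-length mutant of PIP2, the PCNA-binding motif deleted with it. Disabling PIP1 and PIP3 in both will test whether redundancy hides a larger role.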